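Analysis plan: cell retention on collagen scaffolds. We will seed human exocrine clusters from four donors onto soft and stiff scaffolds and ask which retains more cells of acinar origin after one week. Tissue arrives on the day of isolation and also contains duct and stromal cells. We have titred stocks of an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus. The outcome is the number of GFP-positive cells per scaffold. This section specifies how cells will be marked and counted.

Transduce the clusters overnight at 4°C, then wash them and move them to 37°C. Routine transduction in the incubator would leave fewer cells to count, because warm acinar cells quickly turn duct-like and silence the Amylase promoter while virus is still being delivered. Cold holds their differentiated state and still permits transduction, so the promoter remains available to drive Cre on rewarming.

Each preparation will be handled as follows.

1. On arrival, we will wash the intact clusters twice in PBS, allowing five minutes for settling each time.
2. We will suspend them in chilled, serum-free Advanced RPMI with antibiotics.
3. Each vector will be added at 100 infectious units per cell, using stock volume = 100 × cell number ÷ infectious titre.
4. Tubes will remain at 4°C overnight. This step will not be shortened, since a few cold hours can be worse than a few warm ones.
5. We will wash out free virus and add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells.
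6. We will divide the pool equally between scaffolds, culture at 37°C and feed every other day.

GFP will be checked after five warm days and counted finally on day seven, both per scaffold and per nucleus. Scaffolds will be compared within each donor. Because only a quarter to a third of cells can be expected to label at best, unlabelled cells will be recorded as being of unknown origin.

Evidence for this approach is limited, and efficiency on scaffolds needs confirming against an aliquot from the same donor transduced overnight at 37°C. Reporter alone will reveal leakiness, and constitutive GFP adenovirus will show whether delivery worked. We will verify acinar specificity early, before amylase staining fades and CK19 and SOX9 appear.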